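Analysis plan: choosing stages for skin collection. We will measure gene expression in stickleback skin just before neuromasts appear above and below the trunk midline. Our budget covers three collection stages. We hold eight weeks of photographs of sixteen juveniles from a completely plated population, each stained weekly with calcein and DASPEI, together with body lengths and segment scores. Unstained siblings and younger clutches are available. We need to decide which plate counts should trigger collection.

These scores arise when a neuromast takes up enough dye to be seen, so a blank can mean either no organ or no labelling. Repeated DASPEI is reported to make labelling unreliable in sticklebacks. Our photographs could therefore place neuromast appearance too late, leading us to collect skin after the event. Since each plate's original neuromast normally disappears from view, the series could look plausible despite such failures.

1. We will retain all plate scores, because weekly calcein works for about two months. Only each fish's first DASPEI session will contribute neuromast scores.
2. We will rebuild the neuromast series from previously unstained fish, taking about four a week from hatching to full plating. The existing plate histories will guide the spacing.
3. Each fish will receive 0.2% calcein for 10 minutes and two washes. One or two days later, it will receive 0.025% DASPEI for 15 minutes, be rinsed and imaged under light anaesthesia, and leave the study.
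4. We will count any calcified sliver as a plate and classify each segment's neuromasts as absent, midline only or off the midline. Plate ridges or neighbouring neuromasts will define that line.
5. We will record length but rank fish by plate count, since plating begins at varying sizes. For each fish, we will divide the number of target segments with off-midline neuromasts by the number scored.
6. We will choose plate counts well before, just before and at the first rise in that fraction, using the calcein histories to forecast collection dates.

These stages will be estimates across fish and will not show that plates induce neuromasts. The staining concern itself is unquantified, and experience elsewhere is mixed. Before reinstating any later photographs, we would check restained fish against stage-matched siblings receiving their first DASPEI across the full eight weeks.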